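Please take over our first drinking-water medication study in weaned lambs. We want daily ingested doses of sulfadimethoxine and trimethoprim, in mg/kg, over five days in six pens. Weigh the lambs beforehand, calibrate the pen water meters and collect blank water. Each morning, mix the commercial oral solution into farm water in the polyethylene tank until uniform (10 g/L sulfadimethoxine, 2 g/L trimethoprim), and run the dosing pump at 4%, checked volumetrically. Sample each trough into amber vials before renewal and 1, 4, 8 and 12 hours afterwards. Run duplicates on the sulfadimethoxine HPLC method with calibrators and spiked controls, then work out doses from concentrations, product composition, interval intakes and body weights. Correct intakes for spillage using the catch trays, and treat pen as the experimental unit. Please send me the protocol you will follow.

The two drugs leave the bottle at five to one, and the calculation assumes they reach the lamb that way, so let's travel with them. In the commercial solution, they are typically kept dissolved by cosolvents and pH adjustment. Mixing with farm water weakens that support. Sulfadimethoxine is a weak acid that dissolves well in alkaline conditions, whereas trimethoprim is a weak base whose uncharged form dissolves to only roughly 0.4 g/L. We are asking the tank to hold 2 g/L, probably at alkaline pH.

The mixture could therefore look uniform each morning while trimethoprim crystallises and settles over the following hours. The pump would draw depleted liquid or a rich slurry, depending on its intake position, and still pass its volumetric check. Our nominal trough concentrations are 400 mg/L sulfadimethoxine and 80 mg/L trimethoprim. That much trimethoprim would dissolve, but only if it leaves the tank. Sulfadimethoxine results could look perfect while the inferred trimethoprim dose is badly wrong.

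Other losses worry me less. Sorption to polyethylene should be small at these concentrations, and amber vials protect samples from light. Lambs may dislike the taste or spill water, but meters and catch trays capture both. The sample before renewal anchors the overnight interval, when drinking is usually lighter.

I will follow your protocol with one change: we measure trimethoprim directly in every trough sample, using a validated HPLC method with its own calibrators and spiked controls. We keep the weighing, meter calibration, blank water, daily mixing, 4% dosing and duplicate assays, sampling before renewal and at 1, 4, 8 and 12 hours for five days. For each drug and each of the six pens, we multiply interval concentration by spillage-corrected intake, sum over the day and divide by total lamb weight. Precipitation depends on the formulation and is not certain, but I am confident the risk is too large to rely on the label ratio.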